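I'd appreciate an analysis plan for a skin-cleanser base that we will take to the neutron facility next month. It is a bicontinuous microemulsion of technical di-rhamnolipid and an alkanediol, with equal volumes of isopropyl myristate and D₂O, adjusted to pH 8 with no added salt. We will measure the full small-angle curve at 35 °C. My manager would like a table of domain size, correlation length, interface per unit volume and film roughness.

The detail that matters is pH 8 without salt. The surfactant is then fully charged, and in this formulation a broad shoulder replaces the Porod region from which you would obtain area and roughness. Its cause is unknown. Software may still return numbers, but there is no Porod region to support them.

Begin by correcting for multiple scattering, which lowers the correlation length ξ in strongly scattering samples like yours. Fit the peak with the Teubner–Strey model to obtain ξ and the period d, and halve d for the domain size.

Then try I = Kq⁻⁴exp(−q²t²) on the background-subtracted tail and plot q⁴exp(q²t²)I against q. Expect the shoulder instead of a plateau, even after the correction.

Adding salt would give you a different microemulsion. Even then, good fits yield unusually low roughness t and high area for the domain size, so you would call both apparent and compare the area with the rough estimate 14φ(1−φ)/d, φ being 0.5.

For this cleanser, give your manager the domain size and ξ, and mark the other two entries as withheld because of the shoulder.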